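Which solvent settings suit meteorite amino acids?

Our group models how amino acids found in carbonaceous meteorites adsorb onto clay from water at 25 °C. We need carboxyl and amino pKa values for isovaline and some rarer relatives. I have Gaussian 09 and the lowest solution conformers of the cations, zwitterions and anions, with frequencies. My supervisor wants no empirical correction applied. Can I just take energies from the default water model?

I would use D-PCM with escaped-charge compensation. Your zwitterions and anions have density extending past the cavity wall, and how the model accounts for it matters. The default formalism, IEF-PCM, tends to overshoot pKa when paired with UAKS radii. Compensated D-PCM seems to relieve that bias and buys you something like half a unit to a full unit of accuracy.

1. Run each structure with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Bigger bases usually do worse here.
2. Append `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Make sure compensation actually appears in the output, because otherwise switching models gains you nothing.
3. Add thermal corrections to energies that include cavitation, dispersion and repulsion.
4. Treat water and hydronium exactly the same way, without borrowing experimental solvation energies.
5. Form ΔG = G(base) + G(hydronium) − G(acid) − G(water), in kcal/mol at 298 K and 1 M. Divide by 1.364 and subtract 1.74 to get pKa.

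The settings were chosen on a small family of compounds and may not transfer perfectly. Try alanine and 2-aminoisobutyric acid, whose values are known, before trusting the rare ones.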